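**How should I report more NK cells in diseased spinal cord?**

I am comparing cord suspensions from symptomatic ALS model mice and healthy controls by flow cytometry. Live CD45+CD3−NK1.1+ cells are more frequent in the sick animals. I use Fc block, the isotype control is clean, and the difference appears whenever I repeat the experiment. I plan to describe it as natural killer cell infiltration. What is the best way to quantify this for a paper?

**Best answer**

First find out which cells carry the NK1.1. In symptomatic SOD1-G93A cord, both microglia and CD45-high F4/80+ myeloid cells can be positive, and both pass a CD45+CD3− gate. Microglia also turn up the NK1.1 gene, Klrb1c, which points to real expression. Your controls would look just as clean if the entire increase were myeloid, so even "innate lymphoid cells" would claim too much.

1. Stain for viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a.
2. Before looking at NK1.1, divide live cells into microglia (CD45-intermediate CX3CR1+), macrophages (CD45-high CX3CR1+) and possible lymphocytes (CD45-high CX3CR1−).
3. Inspect F4/80 in both CD45-high gates to catch myeloid cells. Avoid dumping everything CD11b+, as you would lose mature NK cells.
4. Set a separate NK1.1 threshold from each compartment's background.
5. Score nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells. Distinguish type 1 innate lymphoid cells with CD49a, and tally CD3+NK1.1+ presumptive NKT cells separately.
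6. For each compartment, calculate NK1.1+ count = total count × positive fraction. Its share of the increase is its disease-minus-control difference divided by the summed differences of all compartments.
7. Backgate your original population onto CD45 versus CX3CR1. Real NK accumulation should persist once myeloid cells are removed.
8. Confirm it in sections with NKp46 or an Ncr1 reporter, alongside spleen as a positive control, and assay Klrb1c in sorted myeloid cells.

If you cannot restain, write: "CD45+CD3−NK1.1+ cells were X-fold more frequent in disease, but may include microglia, macrophages and other innate lymphoid cells as well as NK cells." Anti-NK1.1 depletion would not resolve this, because it may affect those cells too.

This concern rests on small groups in one model, and other labs do find NK infiltration. Meningeal cells or NK cells that have lost NKp46 could also be overlooked. Use steps 7 and 8 to see what holds in your mice.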